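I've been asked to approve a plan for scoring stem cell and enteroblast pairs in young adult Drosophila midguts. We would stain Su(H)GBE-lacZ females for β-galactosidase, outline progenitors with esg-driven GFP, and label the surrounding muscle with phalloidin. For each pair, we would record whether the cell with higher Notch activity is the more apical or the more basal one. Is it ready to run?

The gut's curvature could confuse apical with basal, but the labelled muscle gives me a local reference everywhere.

I also notice that unequal responders share one assay, so the weaker could read as zero. The yeast membrane-linking complex CORVET suffers that fate on vesicles formulated for its less exacting relative, HOPS. I expect it here too, since this reporter misses the stem cells' low Notch activity. To measure that, I'd need E(spl)mβ-lacZ and confirmation that Notch RNAi removes the faint signal.

But it would change our answer only if it reversed a ranking. We ask which cell is higher, and the enteroblast wins whether its partner reads low or zero. We calculate no ratio and make no claim of absence. I'll approve the plan with Su(H)GBE-lacZ as it stands.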